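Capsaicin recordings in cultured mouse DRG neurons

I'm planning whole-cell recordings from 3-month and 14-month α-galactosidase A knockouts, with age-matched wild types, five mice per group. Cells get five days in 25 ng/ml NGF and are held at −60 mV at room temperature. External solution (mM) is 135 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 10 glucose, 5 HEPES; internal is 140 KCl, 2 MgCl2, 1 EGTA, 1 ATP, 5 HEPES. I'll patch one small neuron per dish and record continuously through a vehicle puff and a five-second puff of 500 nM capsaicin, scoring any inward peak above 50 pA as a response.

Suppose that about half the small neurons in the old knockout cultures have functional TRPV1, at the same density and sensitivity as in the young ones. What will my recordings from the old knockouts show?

If the old knockout neurons appeared unresponsive despite clean vehicle puffs and good responses in the other groups, something would have had to silence their TRPV1 before it was measured.

One candidate is calcium-dependent desensitisation, since the bath contains 1.8 mM calcium and 1 mM EGTA buffers modestly. However, this requires channel opening and calcium entry first. Each neuron comes from a fresh dish and receives one application, so there is no earlier dose to cause tachyphylaxis. Decay during the puff may trim the peak, but continuous recording captures it. Currents at 500 nM capsaicin, roughly the half-maximal concentration, are typically hundreds of picoamperes to nanoamperes, so suppression would have to approach 90% or more to hide a typical responder.

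Capsaicin leaking from the puffer could provide an unnoticed earlier exposure. Yet a leak sufficient to abolish responses would also affect the young and wild-type neurons, and would probably appear as a drifting holding current. Selective silencing of old knockouts is unlikely, and parking the puffer away from the cell until needed reduces the risk further.

The recordings should therefore show capsaicin responses in about half the small neurons from old knockouts. Responders should have inward currents well above 50 pA, possibly declining during the puff, with peak current densities similar to those of young neurons. The remaining cells, and the vehicle puffs, should give essentially flat traces. A near-complete absence of responses would not be expected from this protocol under the stated supposition.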